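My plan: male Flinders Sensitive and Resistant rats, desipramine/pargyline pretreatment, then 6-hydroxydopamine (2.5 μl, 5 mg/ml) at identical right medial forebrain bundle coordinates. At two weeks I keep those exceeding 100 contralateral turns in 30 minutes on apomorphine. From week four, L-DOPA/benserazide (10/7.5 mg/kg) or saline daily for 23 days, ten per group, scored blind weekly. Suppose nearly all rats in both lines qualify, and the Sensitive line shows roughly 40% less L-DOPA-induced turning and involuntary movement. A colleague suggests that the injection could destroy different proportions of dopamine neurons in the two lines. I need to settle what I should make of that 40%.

Let's start with what your colleague's explanation requires. Surviving dopamine terminals buffer the dopamine made from L-DOPA and limit postsynaptic supersensitivity. If the Sensitive rats kept substantially more terminals, we would expect less turning and less dyskinesia, so the mechanism points the right way. Identical coordinates don't guarantee identical lesions, either, if the lines differ in size.

Now we size it. We are putting 12.5 μg of toxin into the bundle, with pargyline to enhance its effect, which normally removes nearly all the striatal dopamine innervation on that side. We then require brisk contralateral turning on apomorphine, which generally appears only after roughly 90% depletion. For lesions to explain a 40% gap, we would most plausibly need a good share of Sensitive rats to be partially lesioned. Those animals would tend to fail the screen, yet nearly all rats in both lines pass. That also means we haven't selected an unusual subset of either line.

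Could a difference hide above the threshold? The screen can't distinguish 92% loss from 99%, and residual innervation can still influence dyskinesia in that range. But we would need one line to sit consistently just past the cutoff while hardly ever falling short of it. Given the usual scatter in stereotaxic injections, that is possible but unlikely. Comparing the apomorphine counts we already have, and measuring striatal tyrosine hydroxylase or dopamine transporter against the intact side at the end, would document it cheaply.

So we should read the 40% as most likely a real difference between the lines in their response to repeated L-DOPA after comparable, near-complete lesions. Unequal cell loss is a poor explanation given this dose and pass rate. We can report that the Sensitive line turns less and is less dyskinetic on this regimen, while leaving open which of its inherited traits is responsible.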